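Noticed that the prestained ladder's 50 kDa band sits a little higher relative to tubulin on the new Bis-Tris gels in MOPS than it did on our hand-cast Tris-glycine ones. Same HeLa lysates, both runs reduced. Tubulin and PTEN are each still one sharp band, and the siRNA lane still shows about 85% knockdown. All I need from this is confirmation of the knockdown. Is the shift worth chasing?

No, it isn't worth chasing. The dyes on prestained markers make their apparent sizes depend on the buffer system, so a small shift between Tris-glycine and Bis-Tris in MOPS is expected.

With single sharp bands and about 85% less PTEN in the siRNA lane, your knockdown is confirmed. When you label the figure, use the manufacturer's ladder sizes for Bis-Tris with MOPS.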